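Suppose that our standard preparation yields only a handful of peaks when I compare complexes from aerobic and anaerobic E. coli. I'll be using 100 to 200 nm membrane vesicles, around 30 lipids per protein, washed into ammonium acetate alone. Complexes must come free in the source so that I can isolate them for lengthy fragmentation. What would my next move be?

The tempting fix is the potent supercharger used for liposomes, but that means importing a remedy sized for another problem. Where there is less to remove, less force may do, and other requirements can decide the choice.

I have perhaps a thirtieth of the lipid found in the richest liposomes, so modest extra charge is probably enough. Meanwhile, densely packed vesicles aggregate. Even with better release, a short-lived spray could leave complexes unidentified in one culture, and I might mistake that for an effect of oxygen.

So I'll fit the additive to the membrane and put in the glycerol we normally take out. It is known to stabilize these vesicles while supercharging gently. Both cultures get 5% (v/v), with 500 mM ammonium acetate and about 300 μg/mL protein. First I'll check against the standard preparation, changing nothing else, for more peaks and uninterrupted signal.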